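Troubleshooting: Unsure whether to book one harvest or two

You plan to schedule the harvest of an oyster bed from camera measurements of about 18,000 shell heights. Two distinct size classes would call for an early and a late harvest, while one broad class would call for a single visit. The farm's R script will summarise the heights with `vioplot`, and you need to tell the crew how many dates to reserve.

**Risk.** The script can make a two-harvest bed look ready for one visit. At its defaults, `vioplot` fuses equal Gaussian classes lying about 2.5 within-class standard deviations (SD) apart, even in very large samples.

**Fix.** Before booking, feed the unrounded heights to Hartigan's dip test with `diptest::dip.test(height)`, and view them through `geom_violin` or `DataVisualizations::MDplot`. Look for pronounced peaks within the measured range and ignore faint undulations. Check lopsided stocks too, although the 2.5 SD figure is not established for them.

**If the answers conflict.** Don't let a default histogram break the tie, as it can invent peaks. Run both checks on simulated uniform, single-class and paired-class data of the same size, using gaps of 2 to 3 SD and about 100 repeats apiece, and follow the more dependable one.

**Decision.** Where neither check indicates multiple modes, log "no evidence of multimodality" and reserve one date. Where the p-value is small and the redrawn violin has two peaks, log multimodality with the functions used, and reserve two.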